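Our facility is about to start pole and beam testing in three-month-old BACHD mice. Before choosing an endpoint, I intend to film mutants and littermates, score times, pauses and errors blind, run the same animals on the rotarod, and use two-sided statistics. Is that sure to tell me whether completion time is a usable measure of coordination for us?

It is the right check, though it can't promise a clear difference. Impaired BACHD mice can outpace controls, but results are mixed across labs, so your own comparison has to decide, and it needs repeating if you change age or apparatus.

Quicker finishes alongside extra errors or earlier rotarod falls show that time misleads. Equal times alongside extra errors show that it overlooks the deficit. Slowing that remains after subtracting pauses supports the conventional reading. Go ahead, and adopt completion time only if it agrees with the other measures.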